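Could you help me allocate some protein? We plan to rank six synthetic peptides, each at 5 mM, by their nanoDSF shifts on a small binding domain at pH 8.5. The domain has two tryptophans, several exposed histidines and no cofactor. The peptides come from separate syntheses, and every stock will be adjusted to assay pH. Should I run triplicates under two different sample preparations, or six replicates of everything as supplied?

Most people would worry about residual acid from peptide synthesis, but adjusting each stock's pH takes care of that.

What concerns me is that every shift compares two samples whose minor ingredients are unknown. A melting curve responds to anything that favours the folded state, without identifying it. Such a substance can arrive already attached to the protein, or come in with a concentrated additive.

Your histidines can bind metal well at pH 8.5, and each peptide lot may carry a different amount. At 5 mM peptide, a 0.1 mol% impurity is already 5 µM. Metal on the domain could lift the baseline, while metal in one stock could promote a weak binder to first place. Six replicates would only measure that error more precisely.

Take your first option, and make the difference between preparations a Chelex treatment. A domain needn't be a metalloprotein to pick up stray zinc or other metal, and its Tm may be inflated as a result. Wash the resin and equilibrate it in assay buffer until the pH stops drifting, since it starts out alkaline. Treat half the protein, the buffer and a portion of each peptide separately, at about 50 mg/mL for an hour. Remove the resin, use metal-free tubes, and check pH and protein concentration again. Melt treated and untreated sets in triplicate, with and without peptide, and suspect metal wherever the drop clearly exceeds the scatter. Rank the peptides by treated Tm with peptide minus treated Tm alone.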